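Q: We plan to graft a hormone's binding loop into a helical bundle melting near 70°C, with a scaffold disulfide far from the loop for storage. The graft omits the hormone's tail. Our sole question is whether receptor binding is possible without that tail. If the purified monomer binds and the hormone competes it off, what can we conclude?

Best answer: This resembles cases where an early sign is trusted to predict function, as when gut cysts overstate how many mosquitoes will carry malaria to their salivary glands in the heat. That error needs an unmeasured later step. In grafted bundles, a good fold can conceal poor binding geometry, which is probably why a distant disulfide can improve affinity over tenfold and outdo nearby ones.

Your disulfide might do that too. But you are measuring binding itself, and asking only whether it can happen without the tail. However much the bridge helps, it cannot supply a tail that isn't there.

Given that result, conclude that the tail is not indispensable for binding. Run the binding and competition assays on the crosslinked protein as planned. This question needs no panel of alternative disulfides.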